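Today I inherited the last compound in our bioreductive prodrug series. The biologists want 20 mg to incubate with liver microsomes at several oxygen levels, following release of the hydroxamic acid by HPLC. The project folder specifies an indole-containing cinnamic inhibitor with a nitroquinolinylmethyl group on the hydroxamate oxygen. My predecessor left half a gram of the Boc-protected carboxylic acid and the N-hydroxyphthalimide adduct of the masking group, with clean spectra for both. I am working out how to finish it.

I will join the pieces by ordinary alkoxyamine coupling, which guarantees that the mask sits on oxygen. I would reconsider for a 1-methyl-2-nitroimidazol-5-ylmethyl group, because the instability of that hydroxylamine makes it better to form the hydroxamic acid and alkylate it. The folder specifies nitroquinolinylmethyl, however, and that hydroxylamine couples normally. I have no reason to take on sodium hydride in DMF.

I will cleave the phthalimide with hydrazine, filter off the byproduct, and wash out leftover hydrazine so that it cannot compete for the acid. After checking the alkoxyamine by NMR, I will combine a slight excess with the acid, PyBOP and triethylamine in THF and monitor by LC-MS. I can plan on something like 60–90%, with a small first batch to check that my acid behaves.

Trifluoroacetic acid with triisopropylsilane in dichloromethane will then remove the protection, and preparative HPLC will give the final sample. Before handing it over, I will look for free inhibitor, since even a little would blur the difference between oxygen levels.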